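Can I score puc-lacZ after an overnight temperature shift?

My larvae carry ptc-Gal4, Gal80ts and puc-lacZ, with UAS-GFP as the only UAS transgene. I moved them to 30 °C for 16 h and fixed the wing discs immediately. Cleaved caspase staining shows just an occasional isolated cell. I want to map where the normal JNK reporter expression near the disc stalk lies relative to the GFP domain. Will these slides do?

Best answer: Yes, score them as they are. Long shifts mislead when they drive a killer such as hid, because cells late in apoptosis lose the reporter and only survivors appear to respond. That calls for a brief pulse and a recovery period. Your shift induces only GFP, and the stalk expression was established beforehand, so you have neither induced death to erase it nor a new response to await. Take confocal stacks at constant settings, outline the GFP domain, and map the lacZ-positive nuclei against it.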